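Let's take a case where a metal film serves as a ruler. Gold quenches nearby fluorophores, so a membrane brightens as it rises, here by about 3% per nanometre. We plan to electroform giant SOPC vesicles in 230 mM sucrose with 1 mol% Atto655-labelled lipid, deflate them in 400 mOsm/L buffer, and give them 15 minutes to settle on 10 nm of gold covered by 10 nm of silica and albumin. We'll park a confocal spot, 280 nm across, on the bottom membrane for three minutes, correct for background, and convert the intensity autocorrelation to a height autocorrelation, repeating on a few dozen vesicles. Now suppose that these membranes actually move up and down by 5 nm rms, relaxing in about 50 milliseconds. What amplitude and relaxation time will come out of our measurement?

We should recover close to 5 nm rms and about 50 milliseconds.

At 3% per nanometre, the motion modulates the brightness by about 15%, giving a normalised intensity autocorrelation amplitude of roughly 0.02. The quenching curve is nearly linear over a few nanometres, so dividing by the squared slope returns a height variance near 25 nm² without changing the decay time.

We might worry that labelled lipids diffusing through the spot also make the intensity flicker and could be mistaken for height changes. Their contribution is about one over the number of dyes in view. A 280 nm spot covers roughly 200,000 lipids across both leaflets, so at 1 mol% we watch about 2,000 dyes. That adds roughly 0.0005 to the correlation, which is about 2% of the height signal in variance and 1% in rms amplitude. It also decays in around a millisecond, well before the membrane relaxes, so it has no real bearing on either result.

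The sampling suits the motion, too. Undulations this slow should have wavelengths of roughly a micrometre or more, so our spot averages away little of their amplitude. Three minutes spans about 3,600 relaxation times, enough to determine each vesicle's amplitude to a few percent, and a few dozen vesicles will tighten the mean. Our height autocorrelation should therefore start near 25 nm² and decay over about 50 milliseconds.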